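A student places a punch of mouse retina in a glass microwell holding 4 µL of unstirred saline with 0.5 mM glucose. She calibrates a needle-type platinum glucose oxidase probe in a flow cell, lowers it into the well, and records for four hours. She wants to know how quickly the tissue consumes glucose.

**Why might her calibration mislead her?**

The probe detects hydrogen peroxide, which can collect in a tiny, still well and make consumption look too slow.

**How can she tell?**

She should add an enzyme-free probe and run tissue-free wells. Little enzyme-free current and accurate blanks, allowing for evaporation, support direct calibration.

**What if peroxide is substantial?**

She should measure its clearance constant, kP, using peroxide alone, then fit background-subtracted, evaporation-corrected current to a·exp(−kP·t) + c·exp(−kt). The constant k estimates glucose depletion by tissue and probe together, which an assay of the well should confirm.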